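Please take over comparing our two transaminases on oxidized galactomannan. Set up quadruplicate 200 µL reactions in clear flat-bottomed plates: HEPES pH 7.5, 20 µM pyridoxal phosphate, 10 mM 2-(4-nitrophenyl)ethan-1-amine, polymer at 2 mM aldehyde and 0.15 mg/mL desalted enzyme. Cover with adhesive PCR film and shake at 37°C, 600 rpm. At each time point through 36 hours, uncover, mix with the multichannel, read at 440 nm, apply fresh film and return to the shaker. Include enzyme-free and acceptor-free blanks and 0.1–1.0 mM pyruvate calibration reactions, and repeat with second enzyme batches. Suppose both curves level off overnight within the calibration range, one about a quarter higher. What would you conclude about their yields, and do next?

Before turning absorbance into yield, I need to consider what makes the colour. Transamination converts this donor into an aldehyde, which condenses with remaining amine to form a poorly soluble red product. The reader therefore sees a suspended coproduct, one step removed from aminated polymer.

Donor exhaustion seems unlikely with a fivefold excess. Cofactor absorbance and background reactions should largely appear in the blanks, and desalting limits stray acceptors. A plateau within the calibration range nominally means at most half the aldehyde has reacted, which could reflect inaccessible sites or enzyme inactivation.

But could both batches give convincing plateaus for another reason? At every reading, precipitate can leave on the pipette tips, and any that reaches the adhesive film is discarded too. Material that clumps or sticks to the walls also escapes measurement. The curve could then flatten because losses balance slow production. An enzyme that makes its product earlier exposes it to more rounds of removal, so even the ranking could mislead. The blanks have almost no pigment to lose, and second batches repeat the same handling. Pyruvate calibration would compensate only if its pigment formed and dispersed similarly, which I doubt when the samples contain a viscous polymer that can hold particles in suspension. Mixing helps with settling, but cannot recover discarded material.

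I would conclude only that one enzyme gives about a quarter more retained colour, with a substantial risk that neither plateau represents final yield. Next, I would run parallel reactions in tubes left closed until overnight or 36-hour endpoints. I would then measure polymer-bound amine directly, for example by NMR on scaled-up samples, after thoroughly removing donor, pigment and enzyme, with the enzyme-free blank treated identically. I'm fairly confident that the curves alone cannot establish a yield difference, though the higher enzyme may still prove better.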